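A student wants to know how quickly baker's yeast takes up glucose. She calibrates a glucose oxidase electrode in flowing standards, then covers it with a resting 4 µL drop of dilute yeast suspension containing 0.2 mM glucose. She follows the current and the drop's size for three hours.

**What could a quick conversion get wrong?** It could understate uptake, because the electrode reports hydrogen peroxide, which can accumulate while glucose falls.

**How can she tell?** She should add an enzyme-free electrode and yeast-free drops. Little enzyme-free current and correct blanks, allowing for evaporation, justify direct calibration.

**What if peroxide is considerable?** She should measure its clearance constant, kP, separately, multiply background-subtracted current by V/V0 to correct for shrinkage, and fit a·exp(−kP·t) + c·exp(−kt). Then k estimates depletion by yeast plus sensor, pending confirmation by a glucose assay.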